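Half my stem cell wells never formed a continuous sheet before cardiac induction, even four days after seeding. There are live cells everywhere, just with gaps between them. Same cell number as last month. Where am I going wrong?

My best bet is that those wells started with fewer attached cells than you intended. With only half affected, suspect cells settling while you plate. Mix the tube every few wells, shake the plate back and forth and side to side, and leave it level for 15 minutes before incubating. If the gaps follow your pipetting order, that's probably it.

Next comes patchy coating, which leaves sharply edged bare areas that cells never enter. Use a fresh matrix aliquot, keep Matrigel or Geltrex cold, cover the whole well and never let it dry. If it's mainly the outer wells, suspect evaporation and fill those with PBS.

If the failures follow a plate or cell batch, look at survival and growth. Harvest at 70 to 85% confluence, count viable cells, and feed daily with fresh medium. Use 5 to 10 µM Y-27632 for the first 24 hours only, since longer exposure keeps cells spiky and loosely connected.

Next time, seed at 1, 1.5 and 2 times your usual number and photograph at 24 hours. Sparse wells then point to seeding or attachment, while a good start that stalls points to the medium or cells. If it persists, test for mycoplasma and thaw an earlier vial.

Give the current wells another day if they're still expanding and look undifferentiated. Otherwise reseed, and induce by confluence rather than by date.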